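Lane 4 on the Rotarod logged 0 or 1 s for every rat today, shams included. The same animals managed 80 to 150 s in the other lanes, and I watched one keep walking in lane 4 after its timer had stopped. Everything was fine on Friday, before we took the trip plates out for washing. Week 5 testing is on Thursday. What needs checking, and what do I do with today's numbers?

Most likely the lane 4 trip plate went back in slightly wrong after washing and is sitting in the tripped position. The timer then registers a fall as soon as the run starts, which fits a rat still walking after the clock has stopped.

With the rod empty, reset all the plates and start a run. If lane 4 stops by itself, compare its plate with a neighbour for height and free movement. Take it out and refit it, checking that it is the right way round, seated on its pivots and clear of the dividers, and that any spring or magnet is still in place. The next possibility is water or detergent residue at the switch or connector. Unplug the unit, clean and dry those parts, leave it open overnight and make sure no lead has been pulled loose.

If the fault persists, swap the plate with one from a good lane. A fault that follows the plate means it is bent or missing a part, while one that stays in lane 4 points to the sensor or wiring and needs a call to the manufacturer. Before trusting the lane, run it empty for a full trial, trip it by hand at a few stopwatch times, and then try a spare rat, since vibration can release a marginal plate. If it isn't right by Wednesday, run Thursday on the other lanes.

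Mark all of today's lane 4 readings as missing because of equipment failure, keeping the originals in the raw file. They say nothing about the rats, so exclude them for every group. Use the mean of each animal's valid trials and note how many contributed. I would only retest an animal left without usable trials, ideally tomorrow, because extra runs are extra training. When you number the plates so each returns to its own lane, add an empty test run to the washing routine too.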